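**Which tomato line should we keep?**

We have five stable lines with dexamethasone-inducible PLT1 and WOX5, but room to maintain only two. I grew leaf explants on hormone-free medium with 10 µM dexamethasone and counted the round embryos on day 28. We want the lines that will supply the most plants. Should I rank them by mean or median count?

**Best answer:** Use neither, because on that medium tomato embryos stall at the globular stage. Local induction gives fewer, but they can become plants. Equilibrate 10 µl alginate beads in liquid culture medium, then load them with 10 µM dexamethasone. Try one atop each fresh young leaf, on medium without hormones or inducer. Transfer cotyledonary embryos to plain medium, expecting shoots roughly eleven weeks after induction, and rank lines by rooted plants per explant. Bead yields are unmeasured, so run solvent-only beads and your current treatment alongside before discarding anything.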